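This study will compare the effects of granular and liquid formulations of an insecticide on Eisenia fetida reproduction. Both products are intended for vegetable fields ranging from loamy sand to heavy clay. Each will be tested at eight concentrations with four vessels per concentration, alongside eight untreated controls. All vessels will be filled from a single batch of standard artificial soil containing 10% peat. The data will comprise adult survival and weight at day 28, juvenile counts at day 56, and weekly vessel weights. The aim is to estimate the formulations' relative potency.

Moisture will be set at 55% of maximum water holding capacity, within the guideline's 40–60%. Such percentages become misleading when natural soils are tested, because a fine soil may remain near −1,600 hPa at 60%. Those designs call for a common matric potential of about pF 1.6 (−40 hPa), often 65–80% of capacity. Here the only substrate is one batch of artificial soil, so the ordinary rule gives suitable, comparable moisture and will be used unchanged.

1. The batch's capacity and existing water content will be measured in grams per gram of dry soil.

2. Water required per vessel will be calculated as dry mass × (0.55 × capacity − existing content). Water delivered with the liquid formulation will count toward this amount.

3. Each product will be mixed into slightly moist soil before the remaining water is added. Vessels will be packed alike, given ten adults each and placed at random.

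4. Evaporative losses will be replaced weekly by weight. Water content will be measured at the start and end, and departures of more than 10% from the target value will be reported.

5. The test will be accepted if adult control mortality is at most 10%, every control vessel yields at least 30 juveniles, and the coefficient of variation of control reproduction is at most 30%.

6. Juvenile counts will be fitted against active ingredient concentration with a log-logistic model for each formulation, allowing for overdispersion. Residuals will be inspected, and EC10 and EC50 values will be reported with 95% confidence intervals.

7. Relative potency will be expressed as the ratio of the EC50s with its confidence interval. Adult survival and weight change will be summarized as secondary outcomes.

The conclusions will apply to artificial soil, since organic carbon and pH may alter toxicity in the field.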